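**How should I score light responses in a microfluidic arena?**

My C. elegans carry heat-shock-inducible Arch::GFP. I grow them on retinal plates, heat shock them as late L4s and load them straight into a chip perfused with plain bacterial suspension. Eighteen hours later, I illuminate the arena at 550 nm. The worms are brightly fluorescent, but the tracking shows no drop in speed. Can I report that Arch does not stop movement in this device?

**Best answer:** That report would blame the device for what is probably missing cofactor. Free retinal seems, judging only from behavior, to run short within about 6 hours of withdrawal, while induced Arch takes about 12 hours to become fully effective. Your worms lost their supply before the protein accumulated, and GFP glows regardless. Keep them on retinal plates for 24 hours after heat shock, then load the chip, since loaded Arch works for at least another day. To check, feed your current worms retinal for 3 hours and retest.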